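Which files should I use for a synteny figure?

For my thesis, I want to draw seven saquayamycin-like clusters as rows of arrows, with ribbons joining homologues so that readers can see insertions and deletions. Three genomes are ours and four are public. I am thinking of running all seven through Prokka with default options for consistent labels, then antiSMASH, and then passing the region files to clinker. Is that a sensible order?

Put antiSMASH first and add the labels last. clinker draws the genes annotated in its input, and default Prokka removes any coding sequence that overlaps a predicted RNA, even a tRNA pointing the other way. antiSMASH keeps that omission, so your figure would show a missing arrow and an interrupted ribbon over DNA that still contains the gene. An examiner would read it as a deletion. Treating all seven with Prokka does not protect you, since it drops the gene in whichever strains get the tRNA call.

For each genome, take the plain nucleotide FASTA and run:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir saq1 saq1.fasta`

Give the resulting region GenBank files to clinker, which will link the genes by protein similarity. If you want Prokka tags on the arrows, map them across by coordinates and strand. Where a row still lacks a gene, run tblastn with a neighbouring row's protein before calling it a deletion. If a gene has close homologues but no Prokka entry, draw its arrow and mention the annotation conflict in the legend.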